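Test host effects on breast xenografts at two sites

A host effect on breast tumor growth can be visible at one implantation site and undetectable at another. With MDA-MB-231 cells, growth differs among Rag1-null mouse strains in the subcutaneous flank, where tumors are largest in NOD and smallest in C57BL/6, but shows no detectable strain difference in the mammary fat pad. Loss of host stromal integrin α11 gives the opposite pattern, reducing the same line's growth in the fat pad with no detectable subcutaneous effect. Using either site alone, even the natural one, can therefore make a real host effect look absent.

When testing host effects, use both the flank and the fourth mammary fat pad, in separate mice. For strain comparisons with this line, inject 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline. Using both sites doubles the number of groups. Match sex, implantation procedure and pain relief across sites, and test the host-by-site interaction directly.

One untested explanation for the missing strain difference is that the fat pad supplies support that restrictive hosts otherwise lack. Differences in sex or surgery between sites could instead be responsible. Either way, the integrin α11 effect justifies using both sites.

Before dropping a site, pilot both in the hosts you will compare, using age-matched females, one cell preparation and your planned procedure, dose and duration. Confirm placement and weigh excised tumors, because calipers can mismeasure fat pad tumors. If tumor weight ratios between hosts differ by site, keep both, although this does not identify the cause. If both sites show a similar host gap with narrow confidence intervals, either serves for comparing growth under those conditions. With wide intervals, or no gap anywhere, keep both.

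The strain pattern is established for this line at the dose above over four weeks. The opposite pattern concerns one gene, rather than strain background, in SCID mice at a lower dose over about eight weeks, and that evidence is too thin to exclude some subcutaneous effect.

Natural sites do not always hide strain effects: intravenous MEC1 leukemia and intracranial GL261 glioma both grow better in NOD than in C57BL/6. The fat pad alone is right for questions confined to the mammary environment. Otherwise, test host effects on breast xenografts at both sites, and report a null at either as specific to that site.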